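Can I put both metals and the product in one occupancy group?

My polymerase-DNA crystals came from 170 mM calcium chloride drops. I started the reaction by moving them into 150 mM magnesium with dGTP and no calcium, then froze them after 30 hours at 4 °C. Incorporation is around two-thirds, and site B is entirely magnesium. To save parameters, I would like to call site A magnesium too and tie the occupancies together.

Keep them separate, because site A may still be mostly calcium from your drops. Incorporation records 30 hours of chemistry, while metal occupancy records one instant. Site B can also finish exchanging long before A does.

Give A two alternatives, calcium at 0.7 and magnesium at 0.3. Refine with their total at most one and B-factors resembling those of neighboring oxygens, then confirm convergence from different starts. Those initial numbers have limited backing, so check for calcium yourself through an anomalous peak or positive difference density in a magnesium-only model.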